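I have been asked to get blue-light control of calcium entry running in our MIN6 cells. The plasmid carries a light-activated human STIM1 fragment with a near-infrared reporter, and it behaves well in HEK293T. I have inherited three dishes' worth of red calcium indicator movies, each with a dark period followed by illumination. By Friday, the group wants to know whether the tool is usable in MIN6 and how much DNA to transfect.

An actuator that borrows the cell's own Orai channels can give smaller responses as its expression rises, however uniformly it works in HEK293T. If I score only bright cells, I could reject a working tool, and adding DNA could make matters worse. The evidence comes from one β-cell line and the mechanism is untested, so I need to check MIN6 directly.

I will outline cells across the whole reporter range, keeping barely positive cells and nonresponders. For each, I will calculate (F − F0)/F0, taking F0 before illumination and F about 100 seconds into it. Then I will plot response against reporter brightness, inspect the shape, and test the correlation two-sided. I should plot F0 against brightness too, since a raised baseline shrinks normalized responses.

If the slope is negative, I will try less DNA or put human Orai1 on the same transcript. The matching channel should make responses largely independent of expression. My test will be whether bright cells recover compared with the actuator alone, and a flat plot of strong responses will count as success.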